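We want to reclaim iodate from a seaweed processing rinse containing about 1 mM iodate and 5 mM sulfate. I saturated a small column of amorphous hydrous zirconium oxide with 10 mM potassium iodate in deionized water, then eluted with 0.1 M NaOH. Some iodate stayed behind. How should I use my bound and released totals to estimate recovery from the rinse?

The usual approach carries that loss over, as a percentage or per gram, and either tends to underestimate recovery. The residue depends on loading conditions. Concentrated pure iodate leaves one, but more dilute feed containing sulfate usually leaves almost none. Sulfate may block the irreversible sites, although that is unproven.

Load fresh oxide with your actual rinse, wash briefly, strip with 0.1 M NaOH, and divide iodate released by iodate bound. Recondition with 0.1 M HCl and repeat, since the first cycle may run low. Expect less uptake but nearly complete recovery.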